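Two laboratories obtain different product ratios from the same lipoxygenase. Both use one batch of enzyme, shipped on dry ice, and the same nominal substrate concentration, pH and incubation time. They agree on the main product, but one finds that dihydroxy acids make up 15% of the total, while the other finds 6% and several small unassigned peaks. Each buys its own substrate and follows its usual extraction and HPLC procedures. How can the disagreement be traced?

My best bet is the workup, with one laboratory losing diols or converting their epoxide precursor into other products. Have each split one fresh extract in dry acetonitrile, exchange halves on dry ice, and run both alongside a shared diol standard. A difference that follows the instrument is analytical, while one that follows the extract arose earlier.

Check these causes in order:

- Extraction and storage conditions may differ. Strong acid degrades diols, and methanol converts allylic epoxides into methoxy products, 14 mass units above the diols. The 15,16-epoxytriene from alpha-linolenic acid can apparently survive extraction, so this can also happen in storage. Check the unknowns by LC-MS for a 1:1 pair that grows in methanol but not in acetonitrile. Standardise on brief, cold extraction with minimal acid and prompt analysis.
- Only one laboratory may reduce its samples, leaving hydroperoxides as extra peaks in the other. Treat with triphenylphosphine and see whether the diols rise.
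- Quantification may differ. Conjugated dienes absorb near 235 nm and trienes near 270 nm, so agree on wavelengths, response factors and integration.
- One substrate may be oxidised or less concentrated than assumed. Run enzyme-free blanks and share a fresh ampoule.

If the gap persists, compare enzyme activity after thawing, temperature and aeration, since double oxygenation depends on enzyme dose and oxygen supply. Spiking diol standard into a blank incubation will also reveal simple recovery losses.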